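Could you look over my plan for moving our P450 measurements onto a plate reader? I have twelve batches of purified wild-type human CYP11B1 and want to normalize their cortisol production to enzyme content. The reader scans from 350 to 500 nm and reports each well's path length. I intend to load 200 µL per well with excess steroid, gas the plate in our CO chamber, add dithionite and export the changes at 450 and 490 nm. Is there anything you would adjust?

Yes, I would measure the enzyme in its ferric state. In wells, just as in cuvettes, dithionite reduces only some of the CYP11B1 despite excess steroid. The rest cannot bind CO, so your export would understate enzyme content and make the batches look too active.

1. Dilute each batch to a few micromolar to suit the short path, and prepare matching wells without protein.
2. Add 11-deoxycorticosterone to 400 µM in both sets.
3. Collect whole spectra. The peak should move from about 417.5 to 392 nm, and extra steroid should change nothing. If a shoulder persists, look for carried-over imidazole.
4. Calculate stock µM = blank-corrected A393 × dilution / (0.096 × path in cm).

This uses a general P450 coefficient and can count inactive heme, so the batches must be pure and shift cleanly.

For a CO cross-check, give fresh aliquots 5 mM Cymal-5 and no steroid, which allows wild-type enzyme to convert fully. Scan after dithionite and again after CO. Only when the absolute spectrum shows a maximal 448 nm peak, no 392 nm remnant and no growing 420 nm band should you apply 0.091 µM⁻¹ cm⁻¹ to ΔA450 − ΔA490. Don't reuse those aliquots for cortisol assays, because the detergent may occupy the active site.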